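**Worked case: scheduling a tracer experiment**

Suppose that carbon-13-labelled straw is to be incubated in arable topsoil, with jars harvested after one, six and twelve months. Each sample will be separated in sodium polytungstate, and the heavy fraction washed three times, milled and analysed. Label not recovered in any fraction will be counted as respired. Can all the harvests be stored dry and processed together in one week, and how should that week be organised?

The schedule depends on the processing, which here discards a liquid and then interprets an absence. Material removed during preparation is indistinguishable from material that was never there. The genome program FALCON-Phase illustrates this when it drops unaligned sequence ends, leaving genes apparently absent from an organism that has them.

In this experiment, any label carried off in the washings would be booked as respiration. Retention on minerals would be underestimated and decomposition overestimated. Processing all the jars together would not remove that error.

Three washes of a sodium-treated heavy fraction take away roughly a tenth of total soil carbon. The straw-derived share need not match that figure, so a flat correction will not do. Batch the harvests if convenient, but remove washing from the timetable. Beforehand, book an analyser run to establish that the reagent contains no carbon or nitrogen. During the week, aspirate each pellet and allow enough oven time to reach constant mass at about 50 °C. Weigh and mill the entire salty residue, and calculate retained label from that mass and the carbon content and enrichment of the same powder. The aspirated liquid can carry label too, so check the summed fractions against unfractionated soil from the same jar before counting any shortfall as respired.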